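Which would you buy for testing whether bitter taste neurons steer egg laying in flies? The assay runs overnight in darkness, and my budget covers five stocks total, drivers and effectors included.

I'd buy Gr66a-GAL4, Gr33a-GAL4, UAS-Kir2.1, UAS-TNT (tetanus toxin light chain) and w1118, or whichever background best matches them, all from Bloomington. That gives you two broad bitter drivers, two independent silencing methods and a stock for making heterozygous parental controls. Both effectors work all night without light or heat, either of which can alter laying.

Start with Gr66a driving Kir2.1, alongside each parent crossed to w1118. Give mated females, about five days old, wet yeast for a day or two, then offer 1% agarose with or without bitter compound, keeping sucrose equal. Try 0.5 mM lobeline, piloting the dose on controls because bitter sites can attract or repel depending on the assay. Aim for 15 to 20 chambers per genotype, alternate sides, and record total eggs as well as preference. Confirm any effect with the other driver and effector.

If developmental compensation is your main concern, replace TNT with a stock combining tub-GAL80ts and UAS-Kir2.1, and induce adults at 30°C for two days before testing. If you'd rather ask whether activation is sufficient, replace it with UAS-TRPV1 (the VR1 E600K variant) and put capsaicin on one side, which also works in darkness.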